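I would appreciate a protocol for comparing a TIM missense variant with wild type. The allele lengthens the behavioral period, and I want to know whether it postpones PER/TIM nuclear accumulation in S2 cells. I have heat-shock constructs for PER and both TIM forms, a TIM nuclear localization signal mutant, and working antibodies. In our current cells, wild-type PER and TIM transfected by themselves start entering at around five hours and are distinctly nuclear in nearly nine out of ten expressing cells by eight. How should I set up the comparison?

An ordinary two-plasmid time course will do. These comparisons can mislead when a subline has too little importin α1, leaving even wild-type protein cytoplasmic in half or so of the cells. Your wild type becomes nuclear in the great majority unaided, so you have no need to supplement. A five-hour wait is compatible with efficient import.

1. Seed all wells from the same culture of your current subline, at equal density, with a coverslip for every construct and time point.
2. Transfect PER with either wild-type or variant TIM, holding plasmid amounts and total DNA constant. Add a third set with PER and the localization signal mutant, in which both proteins should remain cytoplasmic.
3. After about two days, heat-shock all sets together at 37°C for 30 minutes, then return them to their normal growth temperature.
4. Fix at zero, two, four, six and eight hours. Include five and seven hours to resolve your expected onset, and keep spare wells for later in case the variant is still rising.
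5. Stain for PER and TIM, counterstain nuclei, and image with identical settings. Check that the two TIM forms are expressed at comparable levels.
6. Have someone hide the labels. Count at least 100 cells expressing both proteins per condition and time, recording nuclear, uniform and cytoplasmic patterns separately.
7. Repeat with independent transfections and plot the nuclear fraction against time. Compare when each curve begins to rise and where it levels off, treating each transfection as a replicate.

A consistently later rise to the same plateau supports delayed entry, while a lower plateau indicates less complete nuclear accumulation. You can report either as an effect of the variant in these cells. To argue that it explains the long behavioral period, follow up by staining pacemaker neurons in the mutant flies.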